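An ingredient supplied in great excess can turn feeble interactions into large effects. The detergent CHAPS, used to keep proteins dissolved, can lower a protein's melting temperature, probably by coating the hydrophobic interior as it becomes exposed. A storage test at body temperature then begins with partly unfolded material.

Salt can mislead in plant histology. A strong saline buffer that suits one family of cell wall antibodies leaves others labelling faintly, probably through weakened binding, and suspicion falls on the secondary antibody. In each case, the investigator looks past the medium for an explanation.

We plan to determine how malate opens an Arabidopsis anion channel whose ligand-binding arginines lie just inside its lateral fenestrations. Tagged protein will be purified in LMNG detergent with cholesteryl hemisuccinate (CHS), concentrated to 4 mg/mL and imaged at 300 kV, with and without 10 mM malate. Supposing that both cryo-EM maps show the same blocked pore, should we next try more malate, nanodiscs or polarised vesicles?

Each option assumes that something is missing, although something already surrounding the protein could be suppressing its response. CHS is packed into the micelles. Like CHAPS, it may favour one state, and like salt, it may hinder the intended binding. Its route is its own: the sterol rests in a fenestration while the succinate probably displaces malate from the arginines, apparently trapping lipid plugs. Matching maps would then understate what malate can do in detergent, and adding more is unreliable against so localised a competitor.

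First inspect the maps for sterols whose head groups touch those arginines. Malate density elsewhere does not exclude competition. Next, repurify with CHS absent from extraction onward and other conditions unchanged, and image with and without malate. Classify without symmetry on pore and lipid density, seeking a minority of unplugged particles. If removing CHS makes no difference, proceed to bilayers and voltage.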